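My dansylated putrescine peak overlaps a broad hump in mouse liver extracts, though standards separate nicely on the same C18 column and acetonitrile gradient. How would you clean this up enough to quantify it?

Try a proline quench followed by toluene extraction. With clean standards, the hump is most likely dansylated amino acids and other liver material, and much of that stays in the alkaline aqueous phase.

Homogenize in about ten volumes of cold 0.2 to 0.4 M perchloric acid, spin hard and dansylate the supernatant, checking that carbonate brings the pH to around 10. For 100 µL of extract, quench with 50 µL of 100 mg/mL proline for 30 minutes in the dark. Extract with 500 µL toluene, avoiding the interface, then dry and redissolve as close to your starting mobile phase as solubility allows.

If the hump persists, a few injections should locate it:

- If it appears only in derivatized liver, use a C18 cartridge, washing with 20 to 30% acetonitrile and eluting with neat acetonitrile. Then halve the gradient slope around putrescine.
- If it appears in a solvent blank after liver, it is carryover. Add a ten-minute flush at 100% acetonitrile and replace the guard column.
- If it appears in underivatized liver, isolate the polyamines by cation exchange before dansylation. This is also the best general fallback.

Putrescine is scarce in normal liver, so add 1,7-diaminoheptane at homogenization as an internal standard and check spike recovery. Over a small residual hump, peak height from a local baseline is usually more reliable than area.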